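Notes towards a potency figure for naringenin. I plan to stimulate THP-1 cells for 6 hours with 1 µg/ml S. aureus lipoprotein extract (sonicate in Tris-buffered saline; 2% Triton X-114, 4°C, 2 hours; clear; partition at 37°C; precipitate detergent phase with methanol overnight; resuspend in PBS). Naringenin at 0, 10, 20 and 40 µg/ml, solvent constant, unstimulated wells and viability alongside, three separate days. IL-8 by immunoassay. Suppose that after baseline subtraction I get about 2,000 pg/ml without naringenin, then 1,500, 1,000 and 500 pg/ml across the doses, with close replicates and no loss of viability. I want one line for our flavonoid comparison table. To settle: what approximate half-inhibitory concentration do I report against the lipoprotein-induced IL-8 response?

The baseline-subtracted control is 2,000 pg/ml, so half-inhibition means 1,000 pg/ml. The three doses give 25%, 50% and 75% inhibition, placing the midpoint on a tested concentration with a point on either side.

Could leftover Triton X-114 distort this? Methanol precipitation removes most of it, every stimulated well receives the same amount of extract, and viability is intact, so detergent cannot reasonably explain a decline that tracks naringenin dose. Solvent is also constant. At about 272 g/mol, 20 µg/ml converts to roughly 73 µM.

Table entry: naringenin, IC50 ≈ 20 µg/ml (about 73 µM), against IL-8 release from THP-1 cells stimulated for 6 hours with 1 µg/ml S. aureus lipoprotein extract.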